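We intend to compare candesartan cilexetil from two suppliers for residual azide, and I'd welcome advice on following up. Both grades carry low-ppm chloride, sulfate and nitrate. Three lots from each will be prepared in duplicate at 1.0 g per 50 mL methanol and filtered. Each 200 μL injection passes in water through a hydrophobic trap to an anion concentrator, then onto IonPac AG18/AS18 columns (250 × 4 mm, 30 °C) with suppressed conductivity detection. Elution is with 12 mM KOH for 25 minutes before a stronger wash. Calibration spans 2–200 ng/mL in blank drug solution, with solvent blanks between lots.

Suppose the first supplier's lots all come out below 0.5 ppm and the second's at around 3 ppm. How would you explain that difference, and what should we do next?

The obvious reading is that the second supplier leaves more azide in its product. Candesartan's tetrazole ring is usually made with sodium azide or an organotin azide, and differences in quenching, washing or recrystallisation could readily produce a consistent gap of sixfold or more. At 20 mg of drug per mL, 3 ppm is 60 ng/mL and 0.5 ppm is 10 ng/mL, both comfortably within your calibration.

What could undo this is another anion under the azide peak, since conductivity identifies a peak only by retention time. Chloride elutes well before azide, and doubly charged sulfate is held much longer at 12 mM KOH, leaving nitrate as the nearest of the three. However, both grades contain low-ppm nitrate. If it were being counted as azide, the first supplier's lots would also show a ppm-sized peak, as would the unspiked drug solution used for calibration, where it would dwarf the 2 ng/mL standard. Masking is no better an explanation, because these anions amount to only tens of nanograms per injection, far below the column's capacity, and your standards measure the azide response in the presence of drug.

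The supplier difference therefore holds, and the next step is to compare 3 ppm with your azide specification. At a 32 mg daily dose, it amounts to about 0.1 μg per day, well below the general ICH M7 threshold of 1.5 μg per day, so it need not disqualify the material. Send the second supplier the lot results, ask about its azide quench, purification and release data, and agree a limit for incoming lots. The most likely explanation is that its process clears azide less completely.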